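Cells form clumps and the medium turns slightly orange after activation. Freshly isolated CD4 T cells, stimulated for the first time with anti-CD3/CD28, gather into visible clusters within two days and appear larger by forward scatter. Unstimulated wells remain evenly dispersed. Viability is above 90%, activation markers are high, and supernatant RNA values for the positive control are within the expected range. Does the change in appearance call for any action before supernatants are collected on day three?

No action is needed, so collect on day three as planned. Clustering and higher forward scatter are what healthy CD4 T cells show as they activate and become blasts, and the slight orange tint reflects the extra acid they produce. Your viability, activation markers and positive control all agree.

Leave the clusters intact and avoid changing the medium, since that would remove the RNA you want to measure. Only if it turns frankly yellow would I consider a lower seeding density for the next run.

A few habits will help at collection.

- Spin at about 300 to 400 g for five minutes and take the same volume from each well, staying clear of the pellet.
- Spin the transferred supernatant again, because carried-over cells contribute their own RNA.
- Freeze it promptly at −80 °C in two aliquots, so a repeat assay won't need another thaw.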